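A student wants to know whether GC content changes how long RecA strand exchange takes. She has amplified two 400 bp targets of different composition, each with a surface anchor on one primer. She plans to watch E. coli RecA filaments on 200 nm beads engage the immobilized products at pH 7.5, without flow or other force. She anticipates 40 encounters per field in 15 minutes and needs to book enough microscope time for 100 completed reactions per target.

**1. What must she change before booking?**

She must give her targets single-stranded ends. Short, fully paired duplexes yield almost nothing in this assay at pH 7.5, although they react in bulk, so she would have hardly any durations to compare. Each 5′-anchored strand should be fully complementary to its invader, while the outgoing strand covers only the middle and leaves 35–40 nucleotides free on either side. These tails probably help invasion begin.

**2. How does she prepare and validate the reaction?**

She runs separate PCRs for the anchored, outgoing and invading strands, using nested primers for the outgoing one. Each unwanted strand gets a 5′-phosphorylated primer and is digested with lambda exonuclease. She gel-purifies the strands, anneals the target pair and gel-purifies the hybrid, since unpaired anchors could mimic exchange. With beads on the invader's 5′ end, she preforms filaments in 2 µM RecA and 2 mM ATP with regeneration at pH 7.5.

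Omitting RecA, substituting ADP or using heterologous DNA should leave only a few percent of encounters stable. Separately, she moves the bead to the outgoing strand to confirm displacement, expecting about a fifth to leave within 15 minutes, clearly above controls.

**3. How much recording does she need, and what can she conclude?**

Efficiency is wash-resistant tethers divided by encounters longer than 200 ms. Products are the stable tethers whose Brownian motion matches a full-duplex standard.

Fields = desired products / (encounters per field × efficiency × product fraction).

Starting values give 100 / (40 × 0.15 × 0.65), or 26 fields, which is 6.5 hours per target. These values rest on limited evidence, so she should replace them with pilot values for each sequence. Her durations may describe exchange initiated by RecA-assisted annealing. To study initiation in intact duplex, she should keep blunt targets, use pH 6.5 and record about three times as many encounters.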